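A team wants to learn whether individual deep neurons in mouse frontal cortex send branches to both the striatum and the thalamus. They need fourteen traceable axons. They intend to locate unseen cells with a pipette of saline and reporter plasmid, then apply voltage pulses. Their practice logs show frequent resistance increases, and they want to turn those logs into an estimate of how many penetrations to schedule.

Each traceable axon requires contact, a neuron, expression and a usable fill, so expected axons equal penetrations multiplied by those four successive probabilities. Resistance logs estimate only the first. Saline can drive the third towards zero without affecting detection, so substitute potassium gluconate internal solution. Stopping at an 8–10% rise secures contact, and evoking spikes from silent cells confirms neurons.

Provisionally taking 0.16 for the first three factors together and 0.7 for the last gives 14 ÷ (0.16 × 0.7) = 125 penetrations. The supporting evidence is slim, so verify both rates in pilot brains.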